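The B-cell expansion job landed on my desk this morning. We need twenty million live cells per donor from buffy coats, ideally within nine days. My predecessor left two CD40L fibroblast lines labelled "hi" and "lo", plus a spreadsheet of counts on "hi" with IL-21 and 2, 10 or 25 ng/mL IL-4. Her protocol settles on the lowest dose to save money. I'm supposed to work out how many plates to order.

Before multiplying anything, I notice that the spreadsheet has no wells without IL-4. Its cost can already be present at 1 ng/mL, so comparing three higher doses cannot tell me what we're losing. It could be something like half the harvest, and "hi" is the line on which I'd expect the most damage. Nobody has asked for IgE, so my starting recipe will be 10 ng/mL IL-21 by itself.

I'll check this on a small scale, because the evidence covers few feeders and our labels are only relative. I need eight conditions, made from both lines, 0 or 2 ng/mL IL-4, and 1,000 or 4,000 feeders per 1,000 B cells. I'll randomise replicate wells from three donors and record viability and absolute live B-cell counts on day nine.

For each line, I'll subtract the mean count without IL-4 from the mean with it, at matched density. A more negative difference on "hi" would point to the expected antagonism. Without IL-4, "hi" may be perfectly good. If IgE is requested later, I'll begin with 4,000 "lo" feeders.

Once the recipe holds in fresh donors, I'll divide twenty million by the live yield per well and order accordingly.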